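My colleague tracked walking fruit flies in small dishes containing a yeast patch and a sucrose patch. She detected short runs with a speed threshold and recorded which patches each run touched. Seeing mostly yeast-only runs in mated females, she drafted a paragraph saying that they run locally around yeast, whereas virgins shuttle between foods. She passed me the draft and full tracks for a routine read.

These labels cannot yet support that paragraph. A fly may race off the yeast, slow below threshold and walk on to sucrose, yet still produce a yeast-only run. Mating could therefore change where flies hurry without changing their routes. She should widen every run by about one second in each direction, reassign it to yeast, sucrose, both or neither, and repeat the group comparison. Both versions belong in the report, and the claim about staying local should remain only if the widened tracks support it.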